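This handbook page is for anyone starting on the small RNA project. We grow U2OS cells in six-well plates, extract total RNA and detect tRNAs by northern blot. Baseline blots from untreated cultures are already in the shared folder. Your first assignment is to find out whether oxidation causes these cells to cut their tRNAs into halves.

1. **Treat with 100 µM menadione for 2 hours, then extract RNA.** Menadione frees RNases from their inhibitor RNH1 and oxidatively inhibits RTCB, the ligase that probably reseals nicked tRNAs. The customary arsenite only frees the RNases. Hydrogen peroxide only inhibits RTCB and gives few halves.
2. **Include vehicle, 5 mM N-acetylcysteine (NAC), and menadione plus NAC.** This antioxidant abolishes menadione's effect. It leaves arsenite-induced cleavage intact, so arsenite could lead you to credit oxidation wrongly.
3. **Probe for 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met.** These report the yield.
4. **Reprobe for precursor tRNA-Tyr fragments.** They build up when RTCB cannot join the exons.
5. **Check RNase release.** Express C-terminally His-tagged angiogenin for 48 hours, treat, immunoprecipitate the tag from cytoplasmic lysate, and blot for both proteins. Release lowers RNH1 per recovered angiogenin.
6. **Repeat the rescue with a non-thiol antioxidant.** NAC can react directly with menadione.

This guidance rests on single doses in one line, and results vary between laboratories. Verify steps 1 to 4 on your own stock before scaling up.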